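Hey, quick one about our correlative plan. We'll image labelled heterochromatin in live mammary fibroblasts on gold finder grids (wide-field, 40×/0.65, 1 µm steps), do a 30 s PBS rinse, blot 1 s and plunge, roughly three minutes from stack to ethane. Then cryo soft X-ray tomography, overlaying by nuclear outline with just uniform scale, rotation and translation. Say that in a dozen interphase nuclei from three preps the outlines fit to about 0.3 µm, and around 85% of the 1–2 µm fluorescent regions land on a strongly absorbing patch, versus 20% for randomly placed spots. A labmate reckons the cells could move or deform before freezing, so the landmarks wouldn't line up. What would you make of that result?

Your labmate's mechanism is real, so consider what each step could do. Thirty seconds in isotonic PBS is too short for much rounding or detachment, even without calcium. Blotting can flatten cells, and evaporation can concentrate salts and compact chromatin, but a one-second blot with prompt plunging should do little. During the three minutes, interphase heterochromatin typically wanders roughly a few tenths of a micrometre, and your overlay removes whole-nucleus drift.

To spoil the match, internal shifts would need to approach a micrometre. Your outlines fit to 0.3 µm without warping, and the interior spots test the registration independently. Movement would push 85% down towards 20%, and would hardly create agreement across three preps.

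The label and illumination could also perturb chromatin, but a brief stack is unlikely to create micrometre-sized dense bodies. Nucleoli absorb strongly too and could supply a few hits, though their distinctive size and shape make wholesale confusion unlikely.

I'd take the result at face value: the landmarks survive to freezing, and the labelled heterochromatin largely corresponds to strongly absorbing patches. The remaining 15% is unsurprising given optical blur, thresholding and slight motion. Keep the claim at the scale of those 1–2 µm regions and mainly lateral, since your objective resolves only roughly 2–3 µm in depth.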